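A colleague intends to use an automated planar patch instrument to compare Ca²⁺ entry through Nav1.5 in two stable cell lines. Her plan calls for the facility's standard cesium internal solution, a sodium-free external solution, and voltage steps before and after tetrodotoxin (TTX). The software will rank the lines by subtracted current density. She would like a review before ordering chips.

Replace the internal cesium with impermeant N-methyl-D-glucamine (NMDG⁺). In sodium-free solution, cesium exits through Nav1.5, and TTX blocks that exit along with calcium entry. The software would therefore rank sums of opposing currents, in which the calcium signal could disappear entirely. Potassium also exits, so it cannot serve instead.

The substitution is proven in mouse ventricular apex myocytes at room temperature. Nav1.5-expressing cells also carry the outward current, which puts this assay at risk. Load the chips with 150 mM NMDG⁺ internal solution, and run both lines in identical solutions.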